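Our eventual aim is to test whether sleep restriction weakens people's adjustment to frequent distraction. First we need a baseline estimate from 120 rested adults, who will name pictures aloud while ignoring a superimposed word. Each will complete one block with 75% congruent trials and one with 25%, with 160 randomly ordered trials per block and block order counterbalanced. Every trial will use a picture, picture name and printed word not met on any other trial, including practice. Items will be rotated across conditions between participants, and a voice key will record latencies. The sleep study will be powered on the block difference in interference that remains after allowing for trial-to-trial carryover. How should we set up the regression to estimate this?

The quantity you want is the incongruent minus congruent latency in the mostly congruent block, less the same difference in the mostly incongruent block. In a regression, that is the interaction of current congruency with block type.

Now consider what else could produce it. People might learn which response goes with a word, but nothing repeats, so that learning and repetition priming are excluded. Rotation deals with item difficulty and largely balances voice key differences between initial sounds. Counterbalancing keeps practice from systematically favouring either block.

Carryover remains, because interference tends to shrink after an incongruent trial, and such predecessors are three times as common in one block. Adding previous congruency alone would only shift overall speed. It must interact with current congruency to absorb changes in interference. Random ordering supplies all four sequences in each block, and although the rarest occurs only about ten times per person, 120 people should make the effects separable. Response pace can carry over too, so previous latency needs the same treatment.

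The scale also matters. Skewed latencies invite a reciprocal or logarithmic transformation, but these compress slow responses and can shrink or create an interaction. Since your target is a difference in milliseconds, the model should keep that scale.

I would fit a gamma mixed model with an identity link to correct, untransformed latencies. Include current congruency, block type, previous congruency and previous latency centred within participant, with current congruency interacting with each of the other three, plus block order and trial position. Use participant and item intercepts, with participant slopes for congruency, block and their interaction. Drop block openers, voice key failures and trials following errors or failures. The congruency by block coefficient is your estimate, and I am fairly confident it captures adjustment beyond the preceding trial. As a precaution, power the sleep study on a plausible reduction of its lower confidence limit, including between-person variation.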